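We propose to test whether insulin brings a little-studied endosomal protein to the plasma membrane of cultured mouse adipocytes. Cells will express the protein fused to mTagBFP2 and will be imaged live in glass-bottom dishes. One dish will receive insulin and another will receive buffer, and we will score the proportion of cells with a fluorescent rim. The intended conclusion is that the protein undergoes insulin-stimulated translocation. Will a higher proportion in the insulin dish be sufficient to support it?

The essential step is to repeat the comparison with a matched GFP fusion on several separate days. Two dishes expressing one construct cannot show that a rim is reproducible or independent of the tag.

There is a specific reason to check this tag. In live budding yeast growing in synthetic glucose medium, many mTagBFP2 fusions to internal organelle proteins can show a plasma membrane ring that comes and goes between experiments. It can make an inactive treatment appear to cause translocation. The tag is probably responsible there, although blue-channel background is also possible. We do not assume that adipocytes behave likewise, and the following procedure will test that risk in our own cells.

**Constructs.** GFP will replace mTagBFP2 with the promoter, linker and tagged terminus unchanged. Both constructs will be delivered so that their copy numbers match.

**Sessions.** Each imaging day will include both fusions, each with insulin and with buffer, prepared and imaged side by side. Acquisition settings will be held constant within each channel.

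**Background control.** Untagged parental adipocytes will be prepared for every session, so that they are available when a blue rim appears. They will be imaged in blue during that session with the same treatment, medium, dishes and settings. Clean parental cells would suggest that the rim depends on the construct, without showing that the native protein moves.

**Scoring.** A scorer unaware of the treatment will record the fraction of rimmed cells in each sample. We will calculate the insulin-minus-buffer difference for each fusion on each day and present the days individually. One rim-free day will not be taken to validate the blue construct.

**Interpretation.** If parental cells show the same rim, we will treat it as background. If the rim occurs only with mTagBFP2, we will report a probable tag artifact. We will claim insulin-stimulated translocation only if the GFP fusion also shows more surface signal with insulin than with buffer across the separate days.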